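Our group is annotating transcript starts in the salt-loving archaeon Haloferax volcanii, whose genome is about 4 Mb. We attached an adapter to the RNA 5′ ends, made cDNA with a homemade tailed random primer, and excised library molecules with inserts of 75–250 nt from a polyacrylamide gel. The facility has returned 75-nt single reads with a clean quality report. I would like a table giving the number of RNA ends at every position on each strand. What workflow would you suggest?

Measure how many reads enter the 3′ adapter, recover their 5′ ends, and split your table by insert length. Despite the excision, as much as about half of such a library can have inserts shorter than the read. Direct end-to-end alignment would discard most of them and undercount the loci they come from.

1. Search the raw reads for the adapter formed by your primer tail and plot its starting position. A standard quality report can overlook homemade tails. If you are unsure of the sequence, look for one that keeps appearing after genome-matching prefixes.

2. Remove the adapter without altering any 5′ end. Log the insert lengths, then align the trimmed and untouched reads end-to-end. If adapter is rare and almost everything aligns whole, skip to step 5.

3. Match the unaligned reads exactly, dropping one 3′ base per round and setting each aside when it matches. Errors and mispriming also end matches, so label an insert short only when adapter comes next.

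4. Set the stopping length using 2G/4^k, the expected chance matches for k bases in a genome of size G. For you, that is about 0.5 at 12 nt and 0.03 at 14 nt. Begin at 14–16 nt, adjust using shuffled reads, and list anything shorter as tentative.

5. Tally 5′ bases by strand, assigning 1/n to each of n equally good locations, and keep a unique-only version. Give full-length reads, adapter-confirmed short inserts at each length, and other rescued prefixes their own columns.

6. Verify that the extra mapped reads roughly match the number of adapter-bearing reads long enough to place, and that they pile up at known starts.

Keep those columns in the final annotation. Short and full-length inserts can come from different loci, and their sum may overstate productive transcription. With random priming, however, a short insert does not prove that the RNA was short.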